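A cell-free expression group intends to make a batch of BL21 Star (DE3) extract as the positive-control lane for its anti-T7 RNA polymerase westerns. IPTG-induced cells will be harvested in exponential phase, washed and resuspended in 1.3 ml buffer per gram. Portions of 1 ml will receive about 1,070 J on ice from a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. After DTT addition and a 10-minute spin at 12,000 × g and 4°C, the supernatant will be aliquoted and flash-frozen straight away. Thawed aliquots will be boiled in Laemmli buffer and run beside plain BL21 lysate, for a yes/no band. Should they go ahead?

From the moment IPTG is added, the DE3 cells make T7 RNA polymerase from their chromosomal lacUV5 promoter, so no plasmid is needed. The polymerase is a soluble protein of about 99 kDa and should be readily detectable in such a concentrated suspension. During washing and lysis, its best-known hazard is cleavage by the outer membrane protease OmpT, but BL21 strains lack OmpT and are also deficient in Lon.

The harshest minutes come under the probe. About 1,070 J is a substantial input for 1 ml, and local heating could inactivate some enzymes despite the ice and rest intervals. That could matter if the extract had to drive transcription and translation. Here the protein will be boiled in SDS anyway, and the antibody needs only its epitope. Sonication would have to aggregate nearly all the polymerase, sending it into the pellet, to erase a yes/no band, which is unlikely with pulsed treatment on ice. Incomplete lysis is equally tolerable, since a fraction of this much cell material is ample.

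At 12,000 × g for ten minutes, soluble polymerase stays in the supernatant. Some membrane fragments and a few intact cells may stay with it, but Laemmli buffer and boiling will dissolve them. Freezing immediately omits the run-off incubation and dialysis sometimes used for cell-free extracts, yet those steps serve expression performance and offer nothing to a western. Prompt freezing also leaves little time for proteolysis, and aliquoting avoids repeated thawing. The added DTT is compatible with the sample buffer.

On the blot, plain BL21 supplies a closely matched background without the polymerase gene, so a band near 99 kDa confined to the DE3 lane will be straightforward to interpret. The Star mutation affects RNA turnover and gives no reason to expect a misleading band there. The group should make the batch as described.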